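When does "no response" mean only "not enough"? On stripes of a guidance protein, one population of embryonic neurons is repelled while another spreads evenly, as though blind to it. With five times as much protein, the second population collects on the stripes.

Likewise, an antibody that identifies a receptor variant on donor blood cells may barely stain engineered cells carrying that very variant, probably because they display far fewer copies. In both cases, conditions proven on a strong responder make a weaker one look negative.

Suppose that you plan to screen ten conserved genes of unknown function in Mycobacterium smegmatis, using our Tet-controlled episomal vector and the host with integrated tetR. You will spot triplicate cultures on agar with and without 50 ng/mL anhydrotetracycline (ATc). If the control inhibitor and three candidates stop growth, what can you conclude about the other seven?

The four responders correspond to the repelled neurons and the brightly stained donor cells. They cannot show that the other seven made enough protein to act, so three may be an undercount. Unlike a stripe coating, this input cannot simply be multiplied. ATc may not fully release TetR repression, and neither extra inducer nor weaker repressor expression reliably exposes the missing genes. Add the more sensitive transformation test.

1. Electroporate equal amounts of all ten plasmids into cells lacking TetR. Include empty vector, the control inhibitor and no DNA.
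2. Confirm that the same preparations transform TetR cells normally without ATc.
3. Divide colonies per microgram by the empty-vector value in the same host. Expect 0.001 or less for inhibitors, and do not rely on a mere tenfold drop.
4. Repeat independently, and call a gene inhibitory if it consistently falls below about 0.01 or inhibits on induction.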